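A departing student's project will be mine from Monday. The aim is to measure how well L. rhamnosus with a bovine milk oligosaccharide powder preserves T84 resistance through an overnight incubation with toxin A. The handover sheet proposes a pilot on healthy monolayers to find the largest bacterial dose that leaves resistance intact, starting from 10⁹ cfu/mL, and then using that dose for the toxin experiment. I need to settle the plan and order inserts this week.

That pilot would tell me what the cells tolerate, and I need to know what protects them. There is some evidence, though not much, that enormous bacterial loads leave unchallenged monolayers looking fine. Yet with toxin present, this combination stops protecting above a starting 10⁷ cfu/mL and works best at 10⁵. The pilot could easily hand me a useless dose.

I will put toxin in the pilot instead, and cover 10⁴ through 10⁹ in tenfold steps, with and without the powder. The bacteria must touch the cells, and the medium must be free of antibiotics. Two hours later I will add enough toxin to leave unprotected inserts at a fifth of baseline after about 20 hours. I also need inserts for toxin by itself, powder with toxin, a 20% MRS positive reference, and a check on carried-over broth.

Medium turning acidic won't disqualify anything, since cultures that protect fall to roughly pH 5. I will order enough inserts to run this series and confirm the combination's best dose, and then use that dose for the project.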